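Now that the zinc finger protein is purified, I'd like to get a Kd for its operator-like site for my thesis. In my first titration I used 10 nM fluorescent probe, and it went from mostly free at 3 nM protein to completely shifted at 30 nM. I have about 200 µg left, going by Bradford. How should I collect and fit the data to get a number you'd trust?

Lower the probe first, because at 10 nM you may mostly be measuring stoichiometry. Aim for at least fivefold below the Kd, starting around 0.1 nM, or use radiolabel if fluorescence is too faint.

Run three independent twofold dilution series from 100 nM to about 10 pM, plus a blank. Use low-binding tubes, 0.1 mg/mL BSA, 10 µM zinc and TCEP, without EDTA or competitor DNA. Compare one- and three-hour incubations to confirm equilibrium.

Fit fraction bound to the quadratic binding equation, report the mean and SD, and check that the Kd holds with threefold more probe. If it tracks probe concentration, report an upper limit.

Bradford doesn't measure active protein, so correct your concentrations using the breakpoint of a titration against 200 nM DNA. You have plenty for all this.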